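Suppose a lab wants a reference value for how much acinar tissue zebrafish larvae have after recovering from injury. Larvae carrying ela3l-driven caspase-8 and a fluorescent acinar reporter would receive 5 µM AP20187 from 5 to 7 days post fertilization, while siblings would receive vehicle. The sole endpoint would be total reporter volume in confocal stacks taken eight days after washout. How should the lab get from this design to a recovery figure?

Start with what contributes to the image. Once dead cells have cleared, the treated volume V is the spared tissue S plus the net new growth G. Normal larvae also grow, so the reference is the volume C in controls of the same age. Recovery is therefore R = V/C = (S + G)/C.

The treatment window sets S. Dosing on days 5–7 spares roughly a twentieth of the tissue, while dosing on days 7–9 spares virtually none. This matters when the question is where G comes from, because survivors and progenitors could both supply it. Such work needs the later window.

Here the only endpoint is the total at eight days after washout, and calculating R does not require dividing that total by origin. By then, either schedule reaches about a quarter of normal volume, so waiting would gain nothing.

Treat on days 5–7 as planned, image both groups on day 15, and report each treated larva's volume divided by the mean volume of its vehicle-treated siblings.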